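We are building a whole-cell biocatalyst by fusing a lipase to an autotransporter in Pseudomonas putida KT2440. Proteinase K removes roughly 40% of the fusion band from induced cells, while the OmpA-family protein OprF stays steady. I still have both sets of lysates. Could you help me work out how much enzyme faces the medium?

Reprobe those lysates for a soluble, protease-sensitive periplasmic protein such as SurA. A burdensome fusion can let protease through the envelope while anchored proteins survive, so your entire 40% could be internal loss. This concern rests on limited E. coli evidence, and the reprobe tests it in your strain.

Calculate treated divided by untreated signal for both lipase and marker. Credit display only if the lipase fraction is clearly smaller across replicates, and confirm it by staining unpermeabilized cells. If the fractions are similar, report that exposure was not demonstrated.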